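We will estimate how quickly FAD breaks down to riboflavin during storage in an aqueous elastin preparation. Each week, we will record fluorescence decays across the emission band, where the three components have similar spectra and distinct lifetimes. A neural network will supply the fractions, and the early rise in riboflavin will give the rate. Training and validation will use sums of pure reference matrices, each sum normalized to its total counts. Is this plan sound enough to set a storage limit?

Not yet. Networks trained this way can pass synthetic validation while nearly missing a real minor component, which could hide early breakdown. The intensity pattern across wavelengths probably misleads them. After summing references, we will therefore drop dim channels and scale each remaining decay to height 1, processing measured samples identically. This can remove most of the error, but needs checking on our spectrometer. We will score both normalizations on known real mixtures, including one low in riboflavin, and calculate rates from the corrected version unless whole-matrix scaling proves accurate throughout our range.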